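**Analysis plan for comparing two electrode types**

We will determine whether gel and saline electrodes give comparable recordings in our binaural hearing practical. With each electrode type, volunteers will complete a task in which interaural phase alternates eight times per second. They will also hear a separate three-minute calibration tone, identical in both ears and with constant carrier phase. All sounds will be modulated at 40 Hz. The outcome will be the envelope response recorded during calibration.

The standard comparison of 40 Hz amplitudes can mislead during periodic switching, because a harmonic of the switching response may inflate the peak. That would favor modulation near 80 Hz, where such harmonics are weak. Our calibration tone contains no switches, so this contribution is absent and we will retain 40 Hz.

For each volunteer and electrode type, we will average complex spectra from two-second calibration epochs, then extract the response amplitude and neighboring noise. We will report paired differences with confidence intervals, along with artifact rejection rates.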